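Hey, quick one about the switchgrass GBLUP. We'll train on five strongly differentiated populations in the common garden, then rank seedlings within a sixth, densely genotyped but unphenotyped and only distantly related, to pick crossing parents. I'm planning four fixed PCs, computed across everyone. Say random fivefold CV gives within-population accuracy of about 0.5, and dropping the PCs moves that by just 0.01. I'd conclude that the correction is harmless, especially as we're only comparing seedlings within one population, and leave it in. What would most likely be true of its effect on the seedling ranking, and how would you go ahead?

Fixed PCs are usually safe when the candidates resemble the training plants, so that their scores fall along axes whose slopes are well estimated. Random folds preserve that condition. Four PCs can largely absorb the differences among five population means, which the relationship matrix would capture anyway, so a change of 0.01 is unsurprising. It says little about a sixth population.

Ranking within that population does remove any error shared by all seedlings, which makes a wrong population mean irrelevant. But the seedlings have different PC scores, and those differences, multiplied by unshrunk slopes, enter their predictions. Dense genotyping makes the scores precise without improving the slopes.

The issue is therefore whether that term could be large. Because the PCs are computed across everyone, a distant sixth population will probably define one direction in the PC space. Its seedlings can vary along that direction through ancestry and family differences, while the phenotyped plants barely vary along it. The slope would then be estimated from very little spread and applied where the spread is greater. Meanwhile, the ordinary genomic predictions for such distant material will be shrunk tightly together, so even modest noise from the PCs could reorder them. Simply omitting the PC term at prediction would avoid this noise, but would also discard any real genetic signal it had absorbed.

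The correction is thus likely to alter the seedling ranking more than the CV suggests, and more likely for the worse, although results on this differ between studies and the size of any loss is uncertain. Rank the seedlings using GBLUP without fixed PCs. Before choosing parents, compare both models by leaving out each training population's phenotypes in turn, keeping its genotypes in the PCA and scoring accuracy within it. Accuracy may well fall below 0.5 with either model.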